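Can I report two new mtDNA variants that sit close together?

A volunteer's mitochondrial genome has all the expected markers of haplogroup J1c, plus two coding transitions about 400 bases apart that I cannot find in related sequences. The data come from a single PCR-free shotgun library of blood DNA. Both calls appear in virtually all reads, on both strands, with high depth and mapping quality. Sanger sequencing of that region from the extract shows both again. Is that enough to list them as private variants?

Your genome came from one shotgun library, so there were no separately amplified fragments to exchange. Clustered oddities are worrying when an assembly joins products from different tubes. There, the unusual fragment might be the only one from your volunteer, and you would need to retest both it and the remainder from the original DNA.

Here, every region passed through the same tube, the haplogroup markers are complete, and your Sanger result ties the library to the extract. Go ahead and report both as private variants. Their closeness gives you no reason to re-amplify other regions.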